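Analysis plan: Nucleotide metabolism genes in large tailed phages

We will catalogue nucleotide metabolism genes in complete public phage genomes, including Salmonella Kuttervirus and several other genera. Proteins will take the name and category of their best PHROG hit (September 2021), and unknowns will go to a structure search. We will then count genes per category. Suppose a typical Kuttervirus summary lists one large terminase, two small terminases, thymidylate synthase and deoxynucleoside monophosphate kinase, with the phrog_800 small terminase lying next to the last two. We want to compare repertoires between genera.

The second small terminase is the entry that matters, because that role is normally filled once. In Kuttervirus, phrog_800 lies far from the terminase pair, adjoins predicted nucleotide metabolism genes and matches deoxynucleoside kinases of known structure. Counting by copied category would probably leave the catalogue one gene short in each such genome. Searching structures only for unknowns would not recover it, and a stricter score cutoff would not help, since scores measure similarity to a family and cannot vouch for its name.

1. We will build a profile for every protein with HHblits against UniRef30.
2. We will compare the profiles with PHROG using HH-suite, keeping the best hit at a probability of at least 80% and an E-value of at most 1e-4. Other proteins will be recorded as unknown.
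3. We will compare all profiles, named or not, with pdb70, keeping the first hit above 80% probability with an E-value below 1e-3.
4. Before filtering by category, we will scan each whole genome for duplicates of normally single roles. Whether other families are affected is unknown, so this precaution will cover every genus. With two small terminases, we will examine the one away from the large subunit first.
5. We will read each suspect's neighbors and inspect its structural alignment by hand, because one small domain cannot name a whole protein.
6. If a broad match and the neighbors agree on another function, and another gene fills the original role, we will assign the new function as putative. If they support the label, we will keep it. If they conflict, only a small domain matches or checking is impossible, we will report the function as uncertain.
7. We will record the original label, database release and evidence for every change. Names that nothing contradicts will stay.

We will count from the revised table, entering Kuttervirus phrog_800 in this arrangement under nucleotide metabolism as "putative deoxynucleoside kinase".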